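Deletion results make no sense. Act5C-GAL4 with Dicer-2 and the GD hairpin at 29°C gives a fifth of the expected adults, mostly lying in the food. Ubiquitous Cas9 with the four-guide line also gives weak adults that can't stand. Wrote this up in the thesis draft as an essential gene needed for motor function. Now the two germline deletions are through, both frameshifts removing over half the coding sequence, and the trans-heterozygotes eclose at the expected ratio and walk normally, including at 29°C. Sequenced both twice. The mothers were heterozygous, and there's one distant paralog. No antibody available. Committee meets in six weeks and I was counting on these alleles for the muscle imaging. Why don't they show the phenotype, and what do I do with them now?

My best bet is that the deletions are right and the gene isn't essential. Many insults leave flies weak, so RNAi and somatic CRISPR can agree through separate artifacts. Dicer-2 at 29°C makes hairpin artifacts more likely, and the guides might cut elsewhere or disturb an overlapping gene, so check the locus. Try the hairpin at 25°C without Dicer-2, and run both drivers with hairpins or guides against dispensable genes, though healthy controls won't clear your own reagents.

Next likeliest is that the alleles retain function through an alternative start or splicing. Map both against every isoform and conserved domain, then do RT-PCR this week. If a plausible product survives, you'll need a whole-locus deletion.

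Compensation is less likely, though paralog qPCR is easy to add. Maternal rescue fits poorly because zygotic Cas9 also spares maternal product, and you can test it by breeding from trans-heterozygous females.

The decisive experiment is to repeat the knockdown in trans-heterozygous and wild-type backgrounds, comparing knockdown-to-sibling ratios. Invert vials before eclosion so weak adults get counted. If flies with no functional target still collapse, it's an artifact. If the mutants are protected, suspect compensation. The guides need their own test, where protection could also mean their cut sites are gone. Start now, as it takes two or three generations. Also cross each allele to a deficiency.

Go ahead with the muscle imaging alongside matched controls, adding flight and climbing at one and three weeks to catch subtler defects. Take "essential" and "needed for motor function" out of the draft, and tell the committee that flies carrying both deletions are viable and walk normally, and you're testing why the knockdowns disagree.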